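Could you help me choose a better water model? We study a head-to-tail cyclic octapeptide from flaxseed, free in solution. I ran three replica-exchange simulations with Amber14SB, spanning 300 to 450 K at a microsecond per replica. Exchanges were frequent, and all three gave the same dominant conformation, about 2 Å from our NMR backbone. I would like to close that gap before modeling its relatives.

Keep the water for now. Your repeats may share a trap, because escaping a ring conformation can require neighboring ψ angles to flip together, which can be rare even at 450 K. Follow the torsions that differ from NMR, looking for crossings in both directions. Then separately try a hotter ladder, simulated tempering and Amber96 ψ parameters. If heating alone shrinks the cluster at 300 K, trapping is implicated. Blame the model only if dominance survives reversible crossings. For the relatives, cluster equal samples from different protocols together, since wrong basins tend to differ while the native one recurs.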